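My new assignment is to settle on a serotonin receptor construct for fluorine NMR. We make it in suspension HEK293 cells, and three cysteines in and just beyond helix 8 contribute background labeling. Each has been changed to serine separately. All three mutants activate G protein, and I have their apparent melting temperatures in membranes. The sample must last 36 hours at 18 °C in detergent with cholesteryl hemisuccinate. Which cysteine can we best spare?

What I need is a ranking in the NMR detergent, and my melting temperatures can't supply one. A mutant missing its palmitoylated cysteine can look fine in membranes and then decay quickly once purified. Another can melt several degrees early in membranes yet purify almost as stable as wild type. A shortlist could therefore exclude my best construct.

So I'll purify wild type and all three mutants at small scale into the final detergent, matching ligand and cholesteryl hemisuccinate concentrations. This is affordable, since a G protein activation reaction takes about 20 ng of receptor.

I'll heat them at 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Retained activity is A(t)/A(0), with background subtracted from both readings. A ramp of 1 °C per minute gives me a second comparison. These results decide, whatever the membranes said.

Neither position nor membrane destabilization tells me where palmitate sits. I'll digest wild type and mutants with trypsin and/or chymotrypsin for tandem mass spectrometry and search for an extra 238.23 Da on cysteine. I must skip reduction and alkylation, because reductants can cleave the thioester. Acylation is fragile and often partial, so finding nothing won't prove absence.

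I'll keep the acylated cysteine and remove another. If comparing purified variants proves impossible, a mapped site outranks a higher membrane melting temperature.

The N-terminal glycans should stay too. To see what they contribute, I'll compare PNGase F and mock treatments of both wild type and the acylation mutant. Short glycans from GnTI-deficient cells may suffice.

Finally, I'll check the winner's activity after 36 hours at 18 °C, alongside unmodified bacterial receptor if we have any. Support for this approach comes from one receptor in one detergent system, and my mutants won't distinguish losing palmitate from changing the side chain.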